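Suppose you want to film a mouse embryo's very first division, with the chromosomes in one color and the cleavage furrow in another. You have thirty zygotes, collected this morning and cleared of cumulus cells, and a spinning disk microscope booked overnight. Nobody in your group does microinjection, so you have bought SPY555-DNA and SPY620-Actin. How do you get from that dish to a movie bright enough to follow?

You begin by taking off the zona pellucida. That may surprise you, since the coat is porous and these are small molecules, yet zygotes are reported to stain far more strongly without it. If you leave it on and compensate with extra dye or laser power, you risk disturbing the division you came to watch.

So put a few at a time in acid Tyrode's, lift them out the moment the coat disappears, and rinse gently through several KSOM drops. Stain for ninety minutes at 37°C in humidified 5% CO₂, using 500 µL of oil-free KSOM with the DNA dye at 1:1,000 and the actin dye at 1:2,000. Wash and mount in both dyes at 1:1,500, then add oil.

Now choose your exposure on embryos treated this same way, because settings from intact ones may saturate. Keep unstained controls, with and without the zona, to check that division is normal.

The evidence is qualitative and comes from one laboratory. You can see your own gain by imaging stained intact and stripped siblings at identical, unsaturated settings.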